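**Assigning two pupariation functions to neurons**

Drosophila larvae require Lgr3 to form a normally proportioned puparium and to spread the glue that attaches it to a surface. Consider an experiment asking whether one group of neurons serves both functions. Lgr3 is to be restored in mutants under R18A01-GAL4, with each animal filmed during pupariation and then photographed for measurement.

First establish what the driver does alone. Cross heterozygous driver flies to a stock with normal Lgr3 and no effector, then compare offspring that inherit the driver with those that do not. Record shape and glue spreading independently.

R18A01 derives from an Lgr3 enhancer, and some carriers fail to spread glue despite forming normal puparia. In a rescue, this interference yields complete recovery of shape but incomplete recovery of behavior, a pattern easily mistaken for evidence of separate circuits.

Perform the rescue instead with R48H10-GAL4, excluding all R18A01 constructs. The two patterns have six thoracic Lgr3-positive neurons in common, and Lgr3 expressed under R48H10 fully corrects both defects. Because this driver is also active elsewhere, localization to those six cells is partly an inference from overlap.

Apply the sibling test to every driver used. Where carriers are normal, investigate incomplete rescue through cell coverage, dose and timing. Where they show the defect, change to a harmless overlapping driver before proposing a second group of neurons.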